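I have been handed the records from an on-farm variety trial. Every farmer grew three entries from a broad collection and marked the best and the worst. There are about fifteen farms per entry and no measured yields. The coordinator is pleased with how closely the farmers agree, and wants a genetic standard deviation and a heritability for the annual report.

That agreement makes me cautious. I can only learn distances from occasions when a poorer entry beats a better one. If the leaders never stumble, their estimates will have huge variances, and so will those of the habitual losers. Weighting will all but erase both groups, leaving my genetic SD too small.

Is fifteen farms enough? I would want about 30 even with a genetic SD under twice the residual SD, and possibly over 100 beyond that. Close agreement suggests I could be beyond it.

I'll start by listing entries that always finish top or bottom, since they have no finite estimate. I mustn't drop them, because that cuts off the tails by hand.

Next comes a Thurstonian fit with normal errors, unit residual variance and a reference mean of zero. I'll invert the observed information for the covariances of the means m, then choose quasi-variances q to minimize [log(qi + qj) − log Var(mi − mj)]² summed over pairs. If q shoots up at both ends when plotted against m, convergence won't reassure me.

Then I'll run REML on mj = intercept + gj + ej, with g random and weights 1/q. That gives the genetic variance, whose square root is in residual SD units. For Cullis heritability I need v, the mean prediction error variance of pairwise differences, to put into 1 − v/(2 × genetic variance). Anything under about 0.25 would be shaky and perhaps flattering.

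My replication figures rest on simple single-environment simulations, so I should simulate this actual allocation, turn the values into ranks, redo both stages and tally bias and failed fits. I must try true SDs well above my estimate, or I could use an underestimate to persuade myself that fifteen farms will do.

There is no general correction factor to rescue me. If the checks look bad, the coordinator gets the variety order and a request for more farms.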